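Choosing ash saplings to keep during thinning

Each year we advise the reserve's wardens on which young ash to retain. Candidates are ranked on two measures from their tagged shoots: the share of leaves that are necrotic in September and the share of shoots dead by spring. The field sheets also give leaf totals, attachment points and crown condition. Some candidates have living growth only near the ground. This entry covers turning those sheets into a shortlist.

1. Flag shoots bearing over 20 leaves. Usually collar sprouts, they can stay largely green and survive winter even on highly susceptible trees.
2. Rank candidates using ordinary shoots and crown condition, because averaging in flagged shoots could put a dying sapling first.
3. List flagged shoots separately. Leave trees with nothing else unranked, since healthy sprouts do not demonstrate lasting resistance.
4. Graph necrosis and death against leaf total and shoot origin within each stand and year, because the threshold rests on sparse observations and may need adjusting.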